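A freezer can keep all of a sample's substance while changing how it behaves. Take EF-Tu, a protein whose shape can be followed with a pair of fluorescent dyes. After thawing, some aliquots give an extra signal that is easily mistaken for compact molecules. Nobody knows why, or which aliquot will be next.

Or take certain virophages, small viruses that multiply only alongside a giant one. Frozen as free particles, they reportedly stop being infectious, again for unknown reasons. Someone testing only thawed stock might decide it had never been active.

What links these cases is the assumption that thawed equals fresh.

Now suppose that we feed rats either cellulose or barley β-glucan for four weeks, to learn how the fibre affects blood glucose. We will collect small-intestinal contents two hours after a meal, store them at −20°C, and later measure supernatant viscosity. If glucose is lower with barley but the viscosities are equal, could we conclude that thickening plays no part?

We would be making that very assumption, and could be crediting the animal with something that happened in storage. Our counterpart to protein shape or infectivity is the thickening power of dissolved chains. In pig digesta, freezing can hide just about the whole β-glucan effect, probably by making those chains aggregate. For rats this is a suspicion, but it means we might discard the correct explanation.

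Unlike the other cases, this one offers a way to treat the thawed material. Split each supernatant and measure it with and without 10 minutes at 80°C, sealed, then mixed and cooled. Heat the cellulose controls as well, because control digesta can also thicken. A gap that opens after heating would reveal hidden thickening capacity. To establish what happens inside the rat, measure fresh, unheated contents.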